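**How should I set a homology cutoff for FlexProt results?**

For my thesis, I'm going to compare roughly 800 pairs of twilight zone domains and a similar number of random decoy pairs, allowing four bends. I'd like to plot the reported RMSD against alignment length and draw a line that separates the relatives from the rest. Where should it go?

**Best answer**

FlexProt produces those RMSDs by fitting each fragment separately. That shrinks decoy deviations considerably too, giving poorer separation than rigid RMSD, even with only four bends.

Change the plotted RMSD first. Keep the N residue matches, drop the fragment transforms, and recompute it from one Kabsch superposition of all matched Cα atoms in the original structures. Then draw the line RMSD − mN = t, choosing m and t to exclude the most decoys while keeping at least 90% of homologs. Call pairs below that line related.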